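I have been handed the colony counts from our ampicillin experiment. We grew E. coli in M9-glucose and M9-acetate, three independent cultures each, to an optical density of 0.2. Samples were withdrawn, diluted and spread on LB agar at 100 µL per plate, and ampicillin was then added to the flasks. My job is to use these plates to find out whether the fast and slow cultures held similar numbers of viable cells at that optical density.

Minimal medium, ampicillin and rich agar together make me stop and think. Cells that survive a β-lactam can have damaged walls, and some that would regrow in their own liquid medium die on LB plates. The loss can be far greater in fast cultures than in slow ones, which exaggerates protection by slow growth. For that comparison I would count by most probable number in each culture's own medium.

But when were these samples taken? They left the flasks before the ampicillin went in. None of the plated cells met the drug, so they have no drug-induced wall damage. Healthy E. coli from M9 form colonies well on LB. Ordinary plate counting answers this question, and I will go ahead with it.

1. For each culture, I will choose the dilution that gives about 30 to 300 separate colonies, and check that neighboring dilutions differ roughly tenfold.
2. I will average any duplicate plates at that dilution. They are repeat readings of one culture, so they contribute one value.
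3. I will calculate CFU per mL as colonies divided by the product of plated volume and dilution. At a dilution of 10⁻⁵, that means dividing by 0.1 × 10⁻⁵ mL.
4. I will take log₁₀ of each density and find the mean and standard deviation for each medium.
5. I will calculate the difference between those means with a 95% Welch interval, then convert it back to a fold difference. With three cultures per medium, the interval may be wide, so I will show it alongside the estimate.

A modest difference would not surprise me. Slowly growing cells tend to be smaller, so equal optical densities need not mean equal cell numbers. I will report the results as starting densities in CFU per mL, and no further assay is needed for this job.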